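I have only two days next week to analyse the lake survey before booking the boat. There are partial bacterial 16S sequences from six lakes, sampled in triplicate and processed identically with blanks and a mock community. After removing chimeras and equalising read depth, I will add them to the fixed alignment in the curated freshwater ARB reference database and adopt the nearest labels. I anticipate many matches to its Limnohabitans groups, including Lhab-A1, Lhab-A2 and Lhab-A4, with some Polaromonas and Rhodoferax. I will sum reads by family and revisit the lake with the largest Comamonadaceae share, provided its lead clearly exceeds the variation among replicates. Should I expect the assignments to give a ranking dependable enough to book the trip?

The freshwater reference was built to divide common lake bacteria into fine groups using long sequences, so my first concern is whether partial reads can support those labels. Often they cannot. Lhab-A1, Lhab-A2 and Lhab-A4 are close relatives, and a short fragment may fit more than one equally well. But I need to follow that error into the final sum. Limnohabitans, Polaromonas and Rhodoferax all belong to Comamonadaceae as conventionally defined. A read moved between Lhab groups, or even between those genera, leaves the family total unchanged.

Errors across the family boundary would matter more. Taking the nearest label assumes that a reasonable relative is present, and a specialist database can force unfamiliar organisms into familiar groups. Here, though, the samples come from the habitat it covers, and the expected organisms are well represented. Common neighbours such as Polynucleobacter have their own references to attract their reads. To reverse a clear lead, an unrepresented outsider would have to be abundant, concentrated in one lake and closest to Comamonadaceae. Nothing described suggests that, and the mock community offers a check on gross misassignment.

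Read share also differs from cell share, because primer efficiency and 16S copy number vary among organisms. Identical processing makes those biases broadly similar across lakes, although differences in community composition prevent perfect cancellation. That could shuffle nearly tied lakes, which would not trigger a booking under the stated rule.

Could the winner simply be lucky? With, for illustration, 10,000 reads and a 20 percent share, the counting error is about 0.4 percentage points. Differences among replicate samples will probably be larger, and those are already the yardstick for the lead. Adding reads to a fixed alignment also avoids rebuilding the reference, so eighteen samples seem manageable in two days.

I am fairly confident the family ranking will be dependable enough for this decision. Go ahead as planned, and book the boat if one lake clearly leads beyond the replicate variation.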